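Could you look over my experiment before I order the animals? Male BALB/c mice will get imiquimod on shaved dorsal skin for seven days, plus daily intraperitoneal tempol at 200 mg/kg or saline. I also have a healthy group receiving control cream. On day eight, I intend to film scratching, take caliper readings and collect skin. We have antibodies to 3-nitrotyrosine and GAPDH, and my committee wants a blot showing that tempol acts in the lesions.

The essential change is to collect the skin 30 minutes after an injection. Tempol suppresses the 3-nitrotyrosine signal that quickly, but the signal returns to diseased levels by 24 hours, even when inflammation and discomfort improve. Your present schedule could miss essentially all of the effect.

1. On day eight, finish filming and caliper readings first, then give a final tempol dose. If acute dosing could disturb other tissue readouts, use a separate blot cohort, collected 30 minutes after its day-seven dose.
2. Inject the saline controls on the same schedule, and keep the time since the last cream application equal across groups.
3. Stagger injections by the time one dissection takes. Euthanize each mouse at its own 30-minute mark, then excise and snap-freeze the skin immediately.
4. If you want to test persistence, include additional tempol and saline groups collected 24 hours after their last injection.
5. Homogenize in 2% SDS buffer with protease inhibitors, and load about 50 µg of protein. Many proteins are nitrated, so divide the whole-lane signal by GAPDH.
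6. Confirm that diseased saline controls exceed healthy mice. Then compare tempol with saline within each collection time.
7. State the interval with every result. A decrease seen only at 30 minutes means transient suppression, and no decrease at 24 hours is compatible with a working drug.

Do not count on another marker to rescue a late harvest. Protein carbonyls can rise in this model without responding to tempol, and 4-hydroxynonenal adducts may not rise at all. Also, tell your committee that lower nitration is consistent with less peroxynitrite but does not identify the nitrating agent.

Support for this timing is limited and semiquantitative. Thirty minutes is a reasonable starting point, but finding the peak or duration would require your own time course.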